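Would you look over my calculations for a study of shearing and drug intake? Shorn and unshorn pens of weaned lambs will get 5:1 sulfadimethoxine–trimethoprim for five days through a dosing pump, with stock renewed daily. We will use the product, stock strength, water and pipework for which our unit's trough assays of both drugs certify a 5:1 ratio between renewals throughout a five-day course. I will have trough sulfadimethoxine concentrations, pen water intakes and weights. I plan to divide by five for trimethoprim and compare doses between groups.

Yes, dividing by five is justified here.

The concern with pumping a concentrated stock of this combination is that most of the trimethoprim can fail to reach the trough while sulfadimethoxine looks normal. Precipitation is thought the likeliest reason, though pipes or biofilm might bind the drug. On an untested system, you would therefore assay both.

Your unit already has the evidence that settles this. Its assays were made where the lambs drink, cover the time between renewals over a whole course, and apply to the same product, stock strength, water and pipework. Under those conditions, one drug's concentration gives you the other's.

1. Prepare and renew the stock exactly as the unit specifies.
2. Take water from troughs in both groups before each renewal and 1, 4, 8 and 12 hours afterwards, and read the pen meters at the same times. Concentrations can vary even when their ratio holds.
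3. Assay sulfadimethoxine and compare it with its target.
4. Multiply each interval's mean concentration by the litres consumed. Add the intervals for the day and divide by the combined weight of the lambs in that pen, treating fleece weight consistently.
5. Divide by five for trimethoprim. For example, water at 300 mg/L drunk at 0.1 L/kg/day would supply 30 mg/kg/day of sulfadimethoxine and 6 mg/kg/day of trimethoprim.
6. Compare shorn with unshorn lambs using the pen as the experimental unit, since that is where intake is measured.

In your methods, say that trimethoprim was calculated from sulfadimethoxine and cite the unit's assay records. Describe the results as ingested doses, because little of the trimethoprim that a weaned lamb swallows appears in its blood.

Go ahead with the single assay and the calculation you proposed.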